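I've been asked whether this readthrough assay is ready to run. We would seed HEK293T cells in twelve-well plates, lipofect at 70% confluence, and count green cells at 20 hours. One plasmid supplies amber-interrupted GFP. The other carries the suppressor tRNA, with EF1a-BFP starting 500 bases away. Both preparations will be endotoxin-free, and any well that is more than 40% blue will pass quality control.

The quality check lets one gene vouch for another on the same molecule. That assumes they work independently, but vigorous transcription by one polymerase can reduce what another produces from the same DNA. Misplacement within the nucleus is a proposed explanation, and no more than that.

BFP is my vigorous gene, and the tRNA is the one I need. Every well could pass while yielding hardly any green cells, and we would blame the suppressor.

I know that a strong Pol II cassette can shrink the readthrough-positive fraction severalfold, to below 2% at this time point, whether the genes run in tandem or towards each other. Both the blue fraction and the brightness of the few green cells can stay near normal.

So I'll ask for a revision. The tRNA gets its own plasmid, with no mammalian resistance cassette, and BFP is co-transfected. First I'll pilot tRNA alone, the combined plasmid and the mixture, all with reporter, at equal copy numbers with promoterless filler. At 12 and 20 hours I'll score the green percentage of all live cells, and approve the mixture if it keeps up with tRNA alone.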